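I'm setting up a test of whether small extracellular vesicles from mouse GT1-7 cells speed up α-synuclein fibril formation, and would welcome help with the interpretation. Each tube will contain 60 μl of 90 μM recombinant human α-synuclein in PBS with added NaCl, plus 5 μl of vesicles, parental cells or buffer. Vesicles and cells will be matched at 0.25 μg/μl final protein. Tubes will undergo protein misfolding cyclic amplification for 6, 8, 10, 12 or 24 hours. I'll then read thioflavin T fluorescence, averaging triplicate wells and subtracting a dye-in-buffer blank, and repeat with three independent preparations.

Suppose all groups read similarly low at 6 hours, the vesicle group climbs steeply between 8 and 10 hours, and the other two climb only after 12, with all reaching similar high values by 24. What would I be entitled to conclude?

Thioflavin T brightens when binding restricts its rotation, as happens on amyloid, but membranes and nucleic acids can also raise its signal. Our dye-only blank doesn't subtract those contributions. If vesicles merely bound dye, though, we'd see an offset already at 6 hours. Instead we have a shared low baseline, a delayed steep rise and a shared plateau.

Could sonication turn the vesicles themselves into something bright? We have roughly 1.2 μg/μl α-synuclein against 0.25 μg/μl vesicle protein. That smaller, mixed pool would have to mimic a large amyloid signal abruptly, then add nothing noticeable at 24 hours. This is unlikely, and vesicles cycled without α-synuclein would check it easily. Without real acceleration, we'd expect all three curves to climb together.

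So we can conclude that the vesicle preparations speed formation of thioflavin-positive α-synuclein aggregates, very probably fibrils, under these amplification conditions. They shorten the lag by at least a few hours relative to buffer or an equal protein mass of cells, with no evident change in final signal. That fits enhanced nucleation, though it doesn't identify the active component or establish the effect in living cells. Electron microscopy would confirm fibril morphology.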